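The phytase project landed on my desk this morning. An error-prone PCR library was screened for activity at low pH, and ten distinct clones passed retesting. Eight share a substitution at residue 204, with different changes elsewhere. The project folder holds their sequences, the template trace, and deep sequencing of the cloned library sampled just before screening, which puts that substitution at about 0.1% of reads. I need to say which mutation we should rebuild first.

The natural first move is to count mutations across the winners and rebuild the most recurrent one. That ranking misleads when a change already fills the library before screening, as can happen if an unnoticed template variant passes through an amplification or cloning bottleneck. With only the template trace, I would want a few unselected clones sequenced.

Here, though, the deep sequencing describes the very pool that was screened. The substitution went in at about one clone in a thousand and came out in eight of ten winners, so it was strongly enriched. Four random colonies would add almost nothing to that measurement, and I will go ahead with the usual ranking.

Residue 204 comes first. I will introduce the substitution alone into a verified parent from a single colony, transform fresh cells, and compare its activity at low pH with the parent's on the same plate. That will show how much of the improvement it supplies by itself. If the original winners still perform better, their additional changes are next in line.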